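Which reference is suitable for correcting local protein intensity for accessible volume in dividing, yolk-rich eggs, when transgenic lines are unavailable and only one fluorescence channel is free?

For most eggs, use an injected fluorescent dextran in the free channel, usually 70 kDa or roughly matched to your protein's hydrodynamic size. Like a soluble protein, it is excluded by yolk and organelles, so it approximates accessible volume. Choose a far-red dye if possible to minimize yolk autofluorescence.

Inject about 1% of egg volume at 1 to 5 mg/mL and let it spread evenly. After subtracting background measured in unlabeled eggs, divide protein by dextran intensity and normalize to nearby cytoplasm at the same depth. Values above 1 indicate enrichment beyond space filling.

Intact nuclei exclude 70 kDa dextran, so wait for equilibration after envelope breakdown, or use 10 kDa for nuclear measurements. A purified fluorescent protein is a good alternative for small targets.

In C. elegans, try labeled polyethylene glycol (PEG) instead, because dextran accumulates at the spindle and can mask enrichment. Other species may differ, so check dextran against a fluorescent protein in separate eggs.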